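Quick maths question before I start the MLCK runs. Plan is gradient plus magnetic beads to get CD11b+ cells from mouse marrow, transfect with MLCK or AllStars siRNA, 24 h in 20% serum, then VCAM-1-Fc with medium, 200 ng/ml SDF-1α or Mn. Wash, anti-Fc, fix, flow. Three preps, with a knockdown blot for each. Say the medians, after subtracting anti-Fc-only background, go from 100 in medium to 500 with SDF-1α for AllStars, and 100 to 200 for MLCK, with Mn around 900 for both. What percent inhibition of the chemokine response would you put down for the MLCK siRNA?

The chemokine response is the rise above medium, so subtract each condition's baseline first. AllStars gives 500 minus 100, or 400, and MLCK siRNA gives 200 minus 100, or 100. The knockdown cells therefore retain a quarter of the response. Comparing 200 directly with 500 would give 60% inhibition, but that counts basal binding that SDF-1α didn't cause.

Transfection can stress or activate primary myeloid cells, so could it account for some of the difference? It would have to affect the MLCK cells more than the AllStars cells, and both go through the same procedure. Your numbers also argue against it. Binding in medium is identical, Mn takes both to about 900, and the control cells still respond fivefold to chemokine. The cells thus have comparable resting activity and comparable amounts of integrin able to bind VCAM-1, and transfection has left chemokine signalling working. There's nothing to correct for.

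For the real runs, calculate inhibition within each prep against its own AllStars control, then report the mean and spread of the three values alongside the blots. On these numbers, the calculation is 100 × (1 − 100/400), so I'd put down 75% inhibition of SDF-1α-induced VCAM-1 binding.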